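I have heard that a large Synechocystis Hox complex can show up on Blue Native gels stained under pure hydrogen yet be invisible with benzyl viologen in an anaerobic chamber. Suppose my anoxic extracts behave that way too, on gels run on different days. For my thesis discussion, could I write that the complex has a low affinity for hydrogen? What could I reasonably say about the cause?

Write that chamber gas probably supplies too little hydrogen for this form to stain, and run a matched comparison before putting it more strongly.

The reasoning starts with how a band forms. Hydrogenase in the gel oxidizes H2 and reduces viologen, which becomes colored. You see a band only if enough color accumulates before you stop. Visibility therefore depends on the amount of active enzyme, the dye, the gas and the time allowed.

The effect itself is known. The prominent Hox band near 210 kDa stains under 100% H2 with either benzyl or methyl viologen, and is absent with benzyl viologen under 3.6% H2. But separate gels can also differ in extract, load and staining time. To isolate the gas, you must hold those fixed.

First, run one anoxic extract at equal loads on a Blue Native gel with 1 mM DTT, and split the gel. Second, put both pieces in 1 mM benzyl viologen, one in chamber gas and one under 100% H2 in a sealed vessel flushed at a safely vented station. Photograph them after the same time. Third, leave the chamber piece longer and photograph it again. Finally, move that piece to 100% H2.

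Each outcome supports its own sentence. If the first photographs match, chamber gas suffices for that extract and dye. If the band catches up during the wait, it was just staining slowly. If it appears only after transfer, it was present but needed the richer gas. If it is missing under both gases, you need another explanation, such as exposure of the extract to air.

None of these outcomes measures an affinity, so leave that claim out. Report the dye, gas and time, describe what the split gel shows, and base your inventory on 100% H2 stains with each viologen at 1 mM.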